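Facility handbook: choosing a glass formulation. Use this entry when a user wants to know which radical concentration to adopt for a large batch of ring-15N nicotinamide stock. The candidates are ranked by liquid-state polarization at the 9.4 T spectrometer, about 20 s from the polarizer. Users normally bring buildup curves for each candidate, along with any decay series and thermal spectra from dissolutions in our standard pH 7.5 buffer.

Each liquid-state value is the polarization made in the glass multiplied by the fraction surviving transit. In standard buffer, low-field relaxation makes that fraction almost zero, so a ranking would reflect noise and timing.

1. Repeat the dissolutions in ordinary water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH at pH 13. Strong base matters most, because lifetime keeps climbing well past the ring pKa. It makes protective additives and transfer magnets unnecessary.
2. Do not substitute D2O. It leaves the neutral loss unsolved and depresses T1 and polarization in alkali.
3. Keep the stocks free of base to prevent hydrolysis.
4. Accept only runs that arrive at pH 12–13 with matched timing, and detect them unneutralized, since adding acid introduces large losses.
5. Sum nicotinamide and the new nicotinate peak, 1.8 ppm upfield, in the thermal reference. Omitting nicotinate inflates the polarization.
6. Rank by the hyperpolarized-to-thermal ratio, corrected for acquisition settings.

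Other facilities have had mixed outcomes, so first verify the benefit with one stock dissolved in both media.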